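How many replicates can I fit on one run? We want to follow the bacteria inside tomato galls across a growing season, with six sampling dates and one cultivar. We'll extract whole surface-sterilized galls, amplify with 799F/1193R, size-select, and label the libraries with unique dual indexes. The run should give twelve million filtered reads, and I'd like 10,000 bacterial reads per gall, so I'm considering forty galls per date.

Index hopping is what usually worries people about a pool that large, but unique dual indexes let you discard the hopped reads. Your arithmetic, though, assumes a useful yield from samples in which the target is a minor ingredient. Capacity is spent on everything that an assay picks up, so the number of samples it can support shrinks in step with the useful fraction.

Your 240 galls would get 50,000 reads each, of which a fifth must be bacterial. They will be competing with the plant's chloroplast and mitochondrial rRNA genes. At a bacterial share of 1%, the run supports just twelve galls, and a season's collection would be sequenced too thinly.

Measure that share in a sequencing pilot before fixing the design. Groups disagree on how well chloroplast-discriminating V5–V7 primers and size selection work: host reads can be negligible in poplar and olive, but exceed 90% in tomato galls.

If yours are high, see which organelles they come from, and make blocking oligos that match those rRNA genes in your cultivar while mismatching bacteria. Give them 3′ C3 spacers and add them to the first PCR, keeping the size selection. Blocking both can bring about a twentyfold improvement, but test it on three or so extracts with and without blockers, plus a blank.

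Then check that rarefaction levels off by 10,000, and divide that depth by your lowest bacterial fraction. At 13%, you need roughly 77,000 reads per gall, which allows about 25 galls per date with a little room for controls, all prepared by the same protocol.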